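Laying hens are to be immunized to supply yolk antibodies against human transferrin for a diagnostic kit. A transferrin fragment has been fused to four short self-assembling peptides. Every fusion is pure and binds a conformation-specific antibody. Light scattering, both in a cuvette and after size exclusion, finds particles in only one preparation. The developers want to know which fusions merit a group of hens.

Begin with how a size reading arises. If n monomers associate reversibly, then [oligomer] = K[monomer]^n, where K is the association constant. For a trimer, tenfold less free monomer means a thousandfold less oligomer. Dilute buffer therefore disfavors weak assemblies, and a column dilutes them further. Crowded tissue might favor them, or the peptide might act on antigen-presenting cells. Both possibilities are unproven, but sizing tests neither. It follows that an apparent monomer may be the better immunogen, so all four remain candidates.

Next, an oligomer bound at several sites leaves a surface more slowly. Simple dissociation obeys R = R0 exp(−koff t), with R the response and R0 its initial value, so ln(R/R0) against time has slope −koff. Immobilize the antibody on a plasmon resonance chip, run equimolar fused and unfused fragment about six times, and favor slopes that are shallower beyond replicate scatter. Longer lymph node retention, followed for at least three days, is another hint.

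Support is limited and comes from mice. Immunize hens with apparent monomers included, against the identical unfused fragment at matched dose and adjuvant, and check the hints against titers.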